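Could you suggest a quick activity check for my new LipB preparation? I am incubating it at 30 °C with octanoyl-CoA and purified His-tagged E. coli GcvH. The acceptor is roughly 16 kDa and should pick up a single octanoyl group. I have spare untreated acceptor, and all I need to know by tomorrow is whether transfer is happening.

The usual choice is a native gel, on the assumption that 126 Da is too little for SDS-PAGE to detect. That assumption fails for this small acidic protein, whose octanoylated form runs visibly faster in SDS. At 12% acrylamide, expect a clearer pair with SDS than without it.

Stop aliquots in SDS loading buffer, to 1× final, and run 12% SDS-PAGE beside untreated GcvH and a no-enzyme reaction. Include a mixture of untreated protein and your two-hour sample to check separation. Read the new, lower GcvH band as product.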